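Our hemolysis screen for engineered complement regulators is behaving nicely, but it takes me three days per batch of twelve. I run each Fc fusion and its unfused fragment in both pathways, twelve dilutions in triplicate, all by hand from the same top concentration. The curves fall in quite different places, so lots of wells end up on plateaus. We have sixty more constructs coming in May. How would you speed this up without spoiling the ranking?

I'd switch to two passes: a coarse screen to locate each curve, then a short series centered on it for the constructs worth ranking precisely.

- For the first pass, run six fivefold dilutions in single wells, for example from 1 µM to 0.3 nM. That takes 24 wells per construct across both formats and pathways, compared with 144 now. Where existing data predict the IC50, skip this pass.

- For the second, run eight 2.5-fold dilutions in duplicate, centered on each estimate. Set the top concentration separately for each format and pathway, since Fc fusions can gain much more potency in the alternative pathway. Take forward the best third, plus anything near the cutoff or with an odd curve.

- Prepare dilutions in a master plate and transfer them with a multichannel or 96-channel pipette. Use a diluent compatible with both assays, adding calcium or Mg-EGTA with the serum.

- Put the same reference curve, serum-only wells, blanks and full lysis controls on every plate. Rank by potency relative to that reference, using a consistent molar basis, and keep each fusion beside its fragment.

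- Reserve one serum pool in single-use aliquots for the whole campaign. Titrate each cell batch to about 70 to 80% lysis, and stagger plates so incubation times match.

Repeat the finalists on another day with fresh dilutions, which tells you more than a third replicate well. Treat differences under about twofold as ties until they repeat.

If you only need to choose the best fusions, the biggest further saving is to test fragments only for the winners. If you need every fusion-to-fragment ratio, run the second pass on everything. I'd move to 384 wells only with a liquid handler.

Before May, refit your old data using one replicate and every other dilution. If the same constructs come out on top, you have good support for the leaner screen without touching a pipette.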